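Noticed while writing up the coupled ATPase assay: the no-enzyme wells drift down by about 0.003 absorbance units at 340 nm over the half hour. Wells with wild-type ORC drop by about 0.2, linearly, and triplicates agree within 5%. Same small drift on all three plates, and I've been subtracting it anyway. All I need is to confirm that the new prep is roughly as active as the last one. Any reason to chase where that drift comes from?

No, that drift is only 1.5% of your signal, smaller than the spread among your triplicates, and consistent across plates. It is most likely slow NADH breakdown or slight instrument drift, and subtracting the no-enzyme wells handles either.

Go ahead and compare the corrected slopes per amount of ORC, ideally with an aliquot of the old prep on the same plate. If they agree within about 20 to 30%, I'd call the preps comparable. For the write-up, it is enough to say that rates were corrected for a no-enzyme background of less than 2% of the wild-type rate.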